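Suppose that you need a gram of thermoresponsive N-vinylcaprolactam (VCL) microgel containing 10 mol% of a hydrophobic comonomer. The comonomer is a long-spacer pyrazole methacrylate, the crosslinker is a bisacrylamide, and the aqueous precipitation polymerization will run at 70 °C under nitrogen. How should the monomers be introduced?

Begin with the unequal rates, since methacrylates react faster than VCL. A partner that gets ahead can sometimes form particles that the slower one never joins, probably because the early chains are too hydrophobic. This happens with pyrazole methacrylamides whose rings sit close to the backbone: a 15 mol% batch feed can yield nearly pure comonomer spheres with no thermal response.

The monomer here, however, is a methacrylate that holds its pyrazole on a long spacer. Such monomers are incorporated in line with the feed from 5 to 15 mol%, and the target lies within that range.

Use the ordinary batch procedure. Combine VCL and comonomer at a molar ratio of 90:10 with the crosslinker, purge, heat and initiate, then dialyze the product.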